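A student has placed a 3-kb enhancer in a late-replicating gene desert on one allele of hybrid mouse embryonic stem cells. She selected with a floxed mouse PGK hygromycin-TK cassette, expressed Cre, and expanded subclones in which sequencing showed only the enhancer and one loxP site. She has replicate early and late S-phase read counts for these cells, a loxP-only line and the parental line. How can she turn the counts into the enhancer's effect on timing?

Most people would first compare log2(early/late) between alleles, corrected for the parental difference. Following how the counts arise shows that this is right here.

DNA that replicates earlier contributes more reads to the early fraction. For each allele and 50-kb bin, we can therefore write approximately:

T = log2(early/late) = allele baseline + sample offset + insertion effect.

Both homologs share a sample, so D = T(edited) − T(homolog) cancels the offset. Then A = D(clone) − D(parental) cancels the natural baseline difference. What remains is the effect of everything inserted.

That would include the marker if it were still present. A retained mouse PGK cassette can advance a late domain, probably through transcription, which makes human PGK on a short transcript the default for markers that stay. Her cassette was excised before measurement, however, so it contributes no transcription, and she has no reason to change promoters.

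She should compute A per bin and across the domain. A positive value exceeding both replicate variation and the loxP-only value indicates that the enhancer advances replication.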